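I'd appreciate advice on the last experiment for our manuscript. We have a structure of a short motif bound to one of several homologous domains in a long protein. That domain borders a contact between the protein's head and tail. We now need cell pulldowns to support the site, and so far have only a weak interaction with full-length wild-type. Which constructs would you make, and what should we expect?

Most people would delete the domain and look for a weaker band. Here I would favour a stronger one. If your protein is mostly closed, disturbing the head-to-tail contact could release homologous sites that more than compensate for the deletion. Even a destabilising point mutation could do this. Evidence is too limited to predict the size of any increase.

Build your argument on two other reagents. First, make a partner whose most buried hydrophobic motif residues are alanines, to test necessity without disturbing the long protein. Second, make short fragments, which escape the masking. Include your domain, a predicted non-binder and candidates from domain-by-domain AlphaFold Multimer modelling. Choose those with low interchain predicted aligned error and five agreeing top models, after confirming that known positive and negative controls separate.

Then run wild-type, deletion and tag alone against both partner versions, at least three times, normalising to captured bait. A motif-dependent gain plus several binding fragments means your structure shows one of multiple sites. Claim opening only after testing an independent activating mutation in both backgrounds.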